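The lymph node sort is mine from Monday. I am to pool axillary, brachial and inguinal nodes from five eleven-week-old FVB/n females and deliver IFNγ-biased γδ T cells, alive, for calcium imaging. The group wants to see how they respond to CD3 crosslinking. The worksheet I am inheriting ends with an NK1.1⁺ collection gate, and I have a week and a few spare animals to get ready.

That final gate and this strain are a poor match. In C57BL/6J nodes, selecting NK1.1⁺ γδ T cells tilts the sample toward CD27⁺ cells and IFNγ. In FVB/n nodes, the signal sits more heavily on CD27⁻ cells biased toward IL-17. I could record excellent calcium traces and probably be watching the wrong subset, with nothing in the movies to warn me.

Perhaps the same receptor appears on different cells, or perhaps PK136 recognizes a relative of it in FVB/n. Neither explanation is settled, and my choice does not depend on them. The week is better spent seeing how our colony behaves, since the reversal is only established in one.

On the first day, I will gather PK136 and the CD27 clone LG.3A10, using PE/Dazzle594 at 1:400, and arrange for C57BL/6J control nodes.

On the second, I will pool nodes from the spare FVB/n animals and process the controls beside them. Each preparation gets three hours of PMA and ionomycin with brefeldin A, apart from a portion held back to show baseline signal and stimulation-related marker changes. Viability, CD3, TCRδ, both candidate markers, IFNγ and IL-17A will all be read in one tube, supported by fluorescence-minus-one tubes.

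On the third, I will examine C57BL/6J first. If NK1.1 favors its CD27⁻ cells, I must inspect my technique. Otherwise, I will compare each FVB/n marker-positive population with the full live CD3⁺ TCRδ⁺ population. I want the IFNγ-producing proportion to rise and the IL-17A-producing proportion to fall, and anything less disqualifies that marker.

I cannot quote the imaging team a purity or recovery for the CD27 alternative, as neither is established for this strain. I can tell them whether it enriches. If it does and NK1.1 fails, I will cross NK1.1 off the worksheet and collect CD27⁺ γδ T cells from fresh, unstimulated nodes.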